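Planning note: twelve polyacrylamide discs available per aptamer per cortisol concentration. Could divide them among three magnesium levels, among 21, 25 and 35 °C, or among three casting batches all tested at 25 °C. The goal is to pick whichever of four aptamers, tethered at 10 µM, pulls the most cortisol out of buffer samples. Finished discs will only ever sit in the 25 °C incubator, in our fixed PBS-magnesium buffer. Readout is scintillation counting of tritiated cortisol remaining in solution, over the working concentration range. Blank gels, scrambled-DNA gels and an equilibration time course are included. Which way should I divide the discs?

Cortisol that disappears from the solution may have bound the aptamer, entered the water in the gel, stuck to the polymer or DNA nonspecifically, or adsorbed to the vessel. Blank gels account for the gel volume, polymer and vessel, and scrambled-DNA gels account for nonspecific binding to DNA. Cortisol still diffusing inward at sampling could make a slow disc look weak, but the time course covers that. The remaining label is counted in the same buffer throughout, so differences in quenching are unlikely to favor one aptamer.

Magnesium and temperature can both change folding and affinity, and either might reorder the four candidates. However, the finished discs will only meet one buffer at 25 °C. An aptamer that wins at 35 °C or at another magnesium level offers you nothing, and either split would spend eight of every twelve discs on conditions you will never use. Testing across the working cortisol range already covers the relevant possibility that the ranking depends on concentration.

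Casting is what will vary in use. The nominal 10 µM describes the intended loading, while the amount that ends up tethered and able to fold depends on the polymerization. Some strands may fail to incorporate and wash out, and others may be damaged or poorly accessible. Any that leached during the assay would hold cortisol in solution and lower the measured removal, which is a fair penalty when removal is the goal. With a single casting, one unusually good pour could pass for a better aptamer. Separate castings show whether an advantage repeats, without giving up any discs at the working conditions.

Divide the discs among three casting batches, with four discs per batch for each aptamer and cortisol concentration, all at 25 °C in your fixed buffer. Compare the aptamers within each batch, treating the batches as the independent replicates, and choose the one that removes the most cortisol on average over the working range.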